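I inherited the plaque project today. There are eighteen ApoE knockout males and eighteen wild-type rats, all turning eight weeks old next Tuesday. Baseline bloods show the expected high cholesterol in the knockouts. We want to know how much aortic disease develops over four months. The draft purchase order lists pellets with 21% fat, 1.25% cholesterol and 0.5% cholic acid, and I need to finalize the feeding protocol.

Signing that order would wrongly assume that my knockouts can eat what wild-types tolerate for months. This Paigen mix could kill all eighteen within two weeks, apparently by flooding their lungs. I couldn't count on weights to warn me.

Would chow answer our question? It should give mild root lesions by six months of age. If we need more, I'll try cholate-free Western pellets in three knockouts for at least four weeks, leaving the rest on chow. The evidence is thin and labs disagree, so I need that check on our colony, although it can't exclude late deaths.

I'll inspect breathing and activity morning and evening, and run lipids at baseline, day five and weekly. A continuing steep climb ends the diet, and labored breathing means euthanasia. Casualties get prompt necropsy with frozen Oil Red O sections, and edema or emboli eliminate the candidate.

Both genotypes will keep chow groups. I'll average 100 × stained plaque area / root area over ten sections, 180 µm apart, to see whether the pellets add anything.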